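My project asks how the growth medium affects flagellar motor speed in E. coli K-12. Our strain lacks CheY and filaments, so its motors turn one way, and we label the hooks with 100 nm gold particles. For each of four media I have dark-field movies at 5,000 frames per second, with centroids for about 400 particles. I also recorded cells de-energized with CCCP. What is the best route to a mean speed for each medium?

Let the imbalance between forward and reverse spectral power decide both which particles rotate and how fast. A working motor can leave just a smudge of positions. Demanding a ring may throw away most motors and leave a slow subset, while unwrapping a smudge's angle drops turns whenever noise carries it across the center.

Begin with every particle, including the CCCP recordings. Use brightness or orbit radius to remove doublets, and drop tracks that hop between particles.

Next, Fourier transform x + iy and square the magnitude, keeping both frequency signs. Label the side matching the motor's direction in your images F, and the opposite side R. Calculate S = sum(F − R)/sum(F + R), from the smaller of 10 Hz and 5% of the typical speed up to 2,500 Hz. Mere jiggling averages to zero.

Where a motor stalls, use a robust piecewise fit of its angle to find the longest run above one-third of its top speed. Fit a Gaussian to F − R for the running period and read the speed from its center.

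Provisionally accept particles whose S reaches 0.15 overall and 0.2 while running, and whose Gaussian covers at least 80% of the area of F − R. On a plot of S against apparent angular speed, de-energized cells should scatter evenly around zero, while energized cells add a one-sided tail. Raise the limits until hardly any CCCP particles qualify, and apply them in reverse to estimate false acceptances. Then average within each medium.

The evidence that rings run slow is thin and comes from F1-ATPase, so test it in your cells. On tracks with no more than 2% of points inside one-third of the fitted radius, confirm that angle and spectral speeds agree. Then see whether those tracks have lower spectral speeds than the remaining motors.

Rotation must be sustained and well under 2,500 Hz. Any later stepping analysis will need clean angle records.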